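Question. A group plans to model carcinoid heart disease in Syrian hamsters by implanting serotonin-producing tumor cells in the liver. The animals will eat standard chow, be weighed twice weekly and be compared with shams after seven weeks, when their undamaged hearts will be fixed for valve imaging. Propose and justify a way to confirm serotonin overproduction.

Model answer. The group must infer production of a substance from whatever the body leaves to be sampled. If the chosen signal appears only after further processing, real positives that skip that processing are scored as negatives. Mouse tumor cells given a cancer-treating adenovirus illustrate this. They can admit the virus yet never show its fluorescent reporter, because infection stalls early, and useful cell lines get discarded.

The tempting choice here is urinary 5-HIAA, the marker used in patients. It records only serotonin that has passed through monoamine oxidase. If hamsters send much of their surplus elsewhere, overproduction will be underestimated and a sound model may be rejected.

Mice give grounds for concern. With serotonin-producing liver tumors, their 5-HIAA can barely move although the right heart valves enlarge, perhaps because they also clear serotonin by glucuronidation. Findings vary between laboratories, and hamsters need their own test.

I would therefore collect individual 24-hour urine just before termination, which avoids puncturing the heart, and freeze it promptly. In a pilot, I would measure unconjugated serotonin, 5-HIAA and creatinine in each sample. I would make ln(serotonin/creatinine) the primary readout if it distinguishes implanted animals from shams and rises with tricuspid and pulmonary valve volumes.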